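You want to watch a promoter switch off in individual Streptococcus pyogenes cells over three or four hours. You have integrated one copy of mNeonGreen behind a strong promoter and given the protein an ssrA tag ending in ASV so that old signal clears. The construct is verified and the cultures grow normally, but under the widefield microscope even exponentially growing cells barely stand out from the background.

Suspect the tag. ASV is the usual compromise in E. coli, but in S. pyogenes it can leave single-copy mNeonGreen almost invisible. Rebuild with the species' own full ssrA tag, changing its last three residues to LDD. Although often treated as a stable control, LDD here keeps cells visible while clearing about half their signal within three hours of a translation block. That resolves shutdown over hours, though not minutes. The evidence covers one strain and promoter, so confirm that growing cells clearly outshine a promoterless control, then block translation and measure the fading.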